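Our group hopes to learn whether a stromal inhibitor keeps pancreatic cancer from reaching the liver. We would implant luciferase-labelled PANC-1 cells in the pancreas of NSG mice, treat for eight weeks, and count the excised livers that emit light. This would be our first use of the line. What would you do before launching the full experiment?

Compare imaging with stained sections in about ten untreated mice. Confirm that the cells luminesce, image each liver, and then examine all of them with hematoxylin and eosin.

In BALB/c nudes carrying A673 sarcoma in muscle, imaging overlooks microscopic lung metastases that sections detect, though results vary between labs. Whether your model shares the problem is an open question, but if so, affected livers would count as healthy.

If dark livers contain tumor, score by histology. If the readouts agree with several positives, keep imaging and spot-check dark livers, including treated ones.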